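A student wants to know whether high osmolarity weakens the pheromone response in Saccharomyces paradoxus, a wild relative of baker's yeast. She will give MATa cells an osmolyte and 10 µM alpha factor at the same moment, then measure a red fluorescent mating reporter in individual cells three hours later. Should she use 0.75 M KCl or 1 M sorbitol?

**Which osmolyte should she start with, and why?**

She should start with KCl. In baker's yeast at this pheromone dose, the sorbitol recipe kills about a third of cells within two hours, and the KCl recipe about a fifth as many. Dead cells could make her response look weaker than it is. The recipes differ in strength as well as chemistry, so the advantage belongs to the whole recipe.

**Can she expect the same survival in her species?**

For S. paradoxus, this is a risk to check. She should stain samples with 0.01% (w/v) methylene blue before the combined treatment and after two and three hours, counting blue cells as dead.

**Can red fluorescence tell her which cells are alive and responding?**

It cannot. Death can create false red signal, while stressed living cells may be slow to light up. She should image identically treated, unstained cells lacking the reporter, treat any new red there as an artifact, and exclude dead cells by a reporter-independent criterion before comparing responses.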